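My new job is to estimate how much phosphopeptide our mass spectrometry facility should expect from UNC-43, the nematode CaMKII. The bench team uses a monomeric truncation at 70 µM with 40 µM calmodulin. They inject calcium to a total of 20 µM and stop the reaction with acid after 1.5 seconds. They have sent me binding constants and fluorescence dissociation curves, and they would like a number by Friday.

I will start by counting ions. There are 160 µM of calcium sites and only 20 µM calcium, so fully loaded calmodulin (CaM4) can never exceed 5 µM. It will probably be far scarcer, because the C-lobe fills slowly and the N-lobe keeps letting go.

That rules out my quickest option, an equilibrium formula for CaM4, which could inflate the answer a hundredfold or more. Allowing only CaM4 to bind kinase would pull the other way, but only severalfold. My effort belongs in the loading kinetics.

I will treat the injection as a finite pool and conserve it across every species. Each lobe can hold zero, one or two ions, giving nine free states and nine kinase-bound states. Each gets a mass-action equation.

Next I must close the binding cycles. The calcium Kd of free calmodulin divided by that of bound calmodulin has to equal the kinase Kd before loading divided by that after loading. Fitting the fluorescence curves will tell me how much of each ratio belongs to the off rate, leaving the rest to the on rate.

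Then I will let calmodulin-bearing subunits pair. I will start with phosphorylation at about 1 per second for CaM4, and a tenth to a twentieth of that for one filled lobe.

The worm constants are uncertain, so I will sample them and rank their partial rank correlations with yield at 1.5 seconds. I expect pairing affinity to matter, and perhaps affinity for calcium-free calmodulin. I will also plot free calcium and every state against my ion budget.

If time runs short, I can load each lobe's ions together in a four-state kinetic model and accept an overshoot of tens of percent. All these error sizes are theoretical and apply to well-mixed monomers, so I will ask for one pilot injection to test my estimate.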